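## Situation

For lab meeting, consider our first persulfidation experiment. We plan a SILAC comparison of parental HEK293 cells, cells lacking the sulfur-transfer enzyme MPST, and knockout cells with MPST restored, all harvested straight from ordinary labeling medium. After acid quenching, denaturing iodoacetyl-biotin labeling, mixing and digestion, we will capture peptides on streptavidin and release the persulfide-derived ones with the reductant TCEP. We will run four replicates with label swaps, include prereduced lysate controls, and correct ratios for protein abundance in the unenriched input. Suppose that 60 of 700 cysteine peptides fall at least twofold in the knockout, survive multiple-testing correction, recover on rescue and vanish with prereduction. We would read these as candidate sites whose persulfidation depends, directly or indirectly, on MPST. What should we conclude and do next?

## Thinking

The reading depends on what can reach the TCEP eluate and why its amount would differ between lines. Acid quenching arrests sulfur exchange, and denaturing alkylation then tags both thiols and persulfides. An ordinary thiol becomes a thioether and stays on the beads. A persulfide becomes a disulfide-linked biotin adduct, so reduction frees its peptide. Because samples are mixed before digestion and capture, later losses affect both isotope channels alike.

Ordinary disulfides are the most plausible passengers, since they too would disappear with prereduction. However, digestion precedes capture, so a biotin elsewhere on the protein no longer brings them along. A passenger must remain linked to a peptide that itself carries biotin. That could explain an occasional hit, but is unlikely to explain most of sixty. Conversely, a persulfidated peptide with a second, thioether-tagged cysteine stays bound, which limits coverage without creating a general false decrease.

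Lower protein abundance could mimic lost modification, but the input correction addresses that. Isotope artifacts should be exposed by the label swaps, and an unrelated peculiarity of the knockout clone should not reverse on rescue. A general difference in labeling or recovery would tend to move most of the 700 peptides together, whereas only a subset meets the criteria.

Ordinary medium might seem to offer MPST too little substrate. Cells are known to make 3-mercaptopyruvate from cysteine, though, and an idle enzyme would not readily produce a reversible difference. Losing MPST could also alter sulfide supply or redox balance instead of direct sulfur transfer, but the proposed wording already allows indirect dependence.

None of these alternatives undermines the claim as framed. The sixty peptides can be reported with good confidence as candidate sites of MPST-dependent persulfidation under these culture conditions, with more certainty in the set than in any single member. The experiment should go ahead as designed, and the strongest, most biologically interesting candidates should then move into site-level follow-up.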